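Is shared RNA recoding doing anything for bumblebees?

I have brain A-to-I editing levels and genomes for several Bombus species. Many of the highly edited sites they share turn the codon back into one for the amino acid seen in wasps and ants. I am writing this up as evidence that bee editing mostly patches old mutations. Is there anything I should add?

Your argument rests entirely on the outgroup residue, which establishes past tolerance of G and leaves today's preference open. Patching predicts replacement by genomic G, so test that across all sites, identifying ancestral editing without the focal bee.

Estimate the maximum A-preferring count as strong synonymous sites × weak recoding sites ÷ weak synonymous sites. Multiply this by the background nonsynonymous A-to-G rate, multiply the remaining strong recoding sites by the synonymous rate, and add. Significantly fewer replacements argues against pure patching. Cephalopod results are disputed and bees may differ, so try different species sets and editing calls.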